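A yeast geneticist would naturally assume that three neighbouring markers, all deeply sequenced and all showing one parent's version, prove that a hybrid has lost the other version. Yet such short runs can be false, probably through occasional genotyping errors among thousands of markers. Sequencing the spores provides a second opinion.

A microscopist might be equally sure that a presynaptic spot missing from today's image of a young mouse's cortex has been eliminated. But spots travel, and each relocation gets booked as a loss and a gain. Both researchers mistake routine discrepancies for biological change, which brings me to your project.

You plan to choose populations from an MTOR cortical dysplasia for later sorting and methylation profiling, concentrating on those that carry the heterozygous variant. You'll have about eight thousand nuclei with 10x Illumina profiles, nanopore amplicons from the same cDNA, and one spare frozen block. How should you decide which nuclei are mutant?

You too will be sifting a mostly unremarkable crowd, in which even a low error rate yields a convincing number of exceptions. Your non-carrier nuclei stand where the unchanged markers and surviving spots did, and a well-supported consensus can be as deceptive as deep coverage. The source of error differs, and may be chimeras or faulty tags. Accepting every valid barcode can greatly overcall mutants, and you might spend your only block on unaffected populations.

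Get your second opinion from the short reads. List their barcode and molecular identifier (UMI) pairs for MTOR, then genotype twice, once requiring only the barcode and once requiring a listed pair. Select populations from the strict calls, leaving thinly covered types undecided. That filter loses genuine molecules, so keep the permissive calls, but only for comparing expression inside established carrier types. Finally, labs disagree about whether microglia carry the variant. If yours survive strict calling, please check single-nucleus DNA before dropping them.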